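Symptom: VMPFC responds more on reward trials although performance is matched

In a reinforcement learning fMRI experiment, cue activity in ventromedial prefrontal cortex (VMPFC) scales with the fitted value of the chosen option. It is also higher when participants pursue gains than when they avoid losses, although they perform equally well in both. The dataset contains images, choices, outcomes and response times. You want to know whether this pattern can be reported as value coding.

Possible cause: The signal may reflect unmeasured confidence. People feel surer when chosen value is high, and a few percentage points surer when seeking gains, even at equal accuracy.

Fix: Rerun the task, asking after each choice and before its outcome for the probability, from 50% to 100%, that the better option was picked. Response times cannot supply this, so describe the existing result as compatible with either account.

In the new data, attach both confidence and chosen value to a single cue regressor in the same GLM, and switch off serial orthogonalisation. Z-score each within participant and run so that their weights can be compared. Avoid standardising within conditions, which removes the gain–loss difference. Using an independent VMPFC mask, test each weight against zero, then test their paired difference.

Interpretation: If value survives, it explains activity beyond confidence. If only confidence does, that claim is unsupported, though whether both signals coexist remains unsettled. If neither does, inspect their correlation, because heavy overlap makes both estimates imprecise.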